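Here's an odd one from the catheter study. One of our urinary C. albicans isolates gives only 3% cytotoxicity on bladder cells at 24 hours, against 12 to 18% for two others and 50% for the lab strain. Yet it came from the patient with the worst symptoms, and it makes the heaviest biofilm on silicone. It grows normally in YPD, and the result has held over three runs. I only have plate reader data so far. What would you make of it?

My bet is that it makes few hyphae on bladder cells, or fails to sustain them. Damage depends largely on invading hyphae delivering candidalysin, which YPD growth doesn't test, and sticky yeast or pseudohyphae can still build up on silicone. Lab strains such as SC5314 are unusually aggressive, so your other isolates are the fairer comparison.

Look at infected wells first. Run all four strains, plate the inocula to confirm doses, and image at 4 and 24 hours, before and after washing, ideally with calcofluor white. Mostly yeast or pseudohyphae would support a filamentation defect. If you see that in serum-free DMEM, compare all four in RPMI 1640, which supports hyphae better in many vaginal isolates and may do so in urinary ones. Hyphae that wash away suggest poor adhesion. Long, attached hyphae point to weak invasion or toxin delivery, which I'd follow with inside/outside staining and ECE1 qPCR.

If the monolayer looks wrecked despite that 3%, suspect the assay. Assuming it's LDH, spike cell lysate into the isolate's spent medium and check recovery. Confirm the species by MALDI-TOF too, if that hasn't been done, since C. parapsilosis would fit this pattern well.

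The symptoms needn't conflict with your result. They could reflect inflammation, catheter blockage or accompanying bacteria, and one patient can't establish a link. Check the original urine culture and save supernatants for IL-8, in case this isolate provokes inflammation without much killing.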